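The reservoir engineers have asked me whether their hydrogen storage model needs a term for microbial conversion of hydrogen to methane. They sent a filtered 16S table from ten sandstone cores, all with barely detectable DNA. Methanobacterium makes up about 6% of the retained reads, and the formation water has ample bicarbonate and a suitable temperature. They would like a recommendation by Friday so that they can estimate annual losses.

First I need to find out whether blanks were sequenced with the primers that detected these archaea. The loss term assumes that methanogens live in the sandstone, but their DNA also turns up in extraction blanks. A published contaminant list would leave it untouched, having been built mostly from surveys of bacteria, and favorable water chemistry would make it look believable.

I will request raw reads for the cores, drilling mud, field blanks, extraction blanks, and no-template reactions, then compare counts and prevalence for each exact variant. Where they overlap, I will look for leakage from core libraries. I also need the discarded fraction f, because the original share is 6% × (1 − f). If half the reads went, it was 3%, and neither figure is known to be safe.

Variants that recur in cores and stay out of suitable controls would support including the term, although they cannot supply a rate. Without such controls, I will recommend modeling both cases while we extract spare core with blanks and attempt cultures.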